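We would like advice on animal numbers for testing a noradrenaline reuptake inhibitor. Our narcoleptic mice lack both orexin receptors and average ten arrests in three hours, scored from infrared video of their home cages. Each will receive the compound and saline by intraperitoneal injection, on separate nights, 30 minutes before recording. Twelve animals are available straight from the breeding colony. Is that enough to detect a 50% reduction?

Twelve is a reasonable number. A colony baseline becomes misleading when mice carry a pontine cannula and are infused shortly before recording, because that procedure can nearly abolish arrests without any drug. Your animals are dosed intraperitoneally, and saline by that route leaves arrests near baseline. You can therefore use ten as the expected control count.

For a crossover with 80% power at a two-sided 5% level, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is the control count per mouse and R is the rate ratio. With m = 10 and R = 0.5, this gives about five mice. Extra variation between nights raises the requirement, so confirm that twelve covers it with a negative binomial simulation based on your recordings.

Randomize treatment order, leave enough time for washout, and have the videos scored blind. Compare drug with saline within each mouse using a count model. Score activity as well, so that you can recognize sedation, and go ahead with the experiment as planned.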